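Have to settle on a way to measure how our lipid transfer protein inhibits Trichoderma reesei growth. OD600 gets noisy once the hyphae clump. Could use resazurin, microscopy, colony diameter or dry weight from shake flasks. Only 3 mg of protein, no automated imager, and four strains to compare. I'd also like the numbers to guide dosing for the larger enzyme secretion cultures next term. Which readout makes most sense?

I'd use resazurin in 96-well plates, backed by a quick look under an ordinary microscope. It copes with clumping better than OD600 and needs little protein, whereas dry weight and colony diameter would quickly use up your 3 mg.

1. Set up 100 µL wells with about 10^4 fresh conidia per mL, ideally in your secretion medium with a soluble carbon source. Include untreated and cell-free wells.

2. Run twofold dilutions from 100 µg/mL. Four strains in triplicate on three separate days will use about 0.75 mg.

3. Incubate at 28 °C for about 24 hours, inspect the wells, then add resazurin to roughly 50 µM. Read fluorescence at 560/590 nm after one to four hours, before controls plateau. Check the timing without protein first, because over-reduction and acidic medium both lower the signal.

4. Fit an IC50 for each strain against its own untreated control. Resazurin reports metabolism, so confirm that low signal matches reduced growth. If they disagree, photograph germlings and measure about 50 per condition in Fiji.

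Those IC50s will rank the strains, but won't directly give next term's dose. Dense mycelium often tolerates much more than germinating spores, while some antifungal proteins added at inoculation stop shaken cultures far below their plate MIC. Yours may not, so keep about 1.5 mg to titrate your key strain in the intended vessel, volume, medium and shaking, using the intended inoculum and dosing time, and measure dry weight and enzyme activity. For dosing at inoculation, start with twofold steps from 1/16 to 1/1,000 of the lowest fully inhibitory plate dose, extending either way until you bracket partial growth. For higher doses, screen in 10 mL cultures first. Do that early, as a single litre at 10 µg/mL needs 10 mg.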